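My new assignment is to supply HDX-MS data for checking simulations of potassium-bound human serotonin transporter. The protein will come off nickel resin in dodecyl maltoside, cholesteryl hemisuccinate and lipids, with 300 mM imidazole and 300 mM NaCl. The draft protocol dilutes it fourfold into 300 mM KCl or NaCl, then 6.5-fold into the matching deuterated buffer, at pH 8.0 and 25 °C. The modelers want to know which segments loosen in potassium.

First I should work out what is really in the tubes. The eluate contributes 300/4 = 75 mM each of imidazole and NaCl during equilibration, and about 12 mM during labeling.

It is tempting to say that both arms get the same amount, so it subtracts out. That requires both states to respond equally, and these don't. In K+, samples containing imidazole take up extra deuterium in several regions, probably through the action of imidazole itself. In Na+, they barely change. I could hand the modelers an inflated potassium response, or miss real protection, with tight replicates and a clean sodium control.

Could I just discard the affected peptides in TM1b, part of TM5 with extracellular loop 3, TM10, and TM12 with the C-terminal helix? No, because potassium still raises uptake in loop 3 and intracellular TM12 after dialysis. I would be discarding behavior that the simulations ought to reproduce.

I will split the eluate, dialyze one half into KCl buffer and the other into NaCl buffer, and then label. Only differences that survive dialysis go to the modelers.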